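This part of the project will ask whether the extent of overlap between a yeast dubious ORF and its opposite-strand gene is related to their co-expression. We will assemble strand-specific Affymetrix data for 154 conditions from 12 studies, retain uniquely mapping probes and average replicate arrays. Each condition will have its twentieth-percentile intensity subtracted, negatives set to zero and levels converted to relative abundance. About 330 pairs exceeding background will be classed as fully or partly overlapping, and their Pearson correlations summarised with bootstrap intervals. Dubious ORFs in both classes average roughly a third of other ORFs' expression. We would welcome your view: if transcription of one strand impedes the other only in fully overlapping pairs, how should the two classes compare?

I picture a yeast cell transcribing one of these loci. If polymerase on one strand obstructs the other, a burst of one transcript costs its partner output over the following minutes. Harvesting may add a stress response, but obstruction should still operate in that state. The array then averages millions of cells, so I lose the moment-to-moment exclusion and retain only shifts between conditions. Conditions that open the local chromatin could raise both transcripts, so interference need not produce a negative correlation.

I also wonder whether shared background subtraction and scaling could make weak signals move with their partners. They could shift the correlations, and noise will pull them towards zero. To create or reverse a class difference, however, the effect would have to fall unequally on the classes. Both receive identical processing, exceed background and have similar dubious ORF expression at a substantial third of the usual level, so a large imbalance seems unlikely.

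I therefore expect fully overlapping pairs to have a lower mean correlation than partly overlapping pairs. They would be negative if interference outweighs shared regulation, while partly overlapping pairs should sit near zero or somewhat above. The informative result is a bootstrap interval for the difference, full minus partial, lying below zero.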